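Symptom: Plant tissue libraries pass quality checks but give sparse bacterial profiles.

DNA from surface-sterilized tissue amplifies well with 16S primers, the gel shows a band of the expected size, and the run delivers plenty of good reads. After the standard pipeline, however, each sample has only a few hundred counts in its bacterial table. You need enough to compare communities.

Likely cause: The pipeline discarded chloroplast and mitochondrial reads. Inspect the unfiltered taxonomy to confirm this. A gel cannot distinguish chloroplast from bacterial products, and deeper sequencing mostly buys more host.

First remedy: Amplify V5–V7 with 799F/1193R, which discriminates against chloroplasts, and cut out the bacterial band, leaving the longer mitochondrial one. This almost clears host reads in some labs and barely helps in others, so sequence a pilot of your tissue. Stop adjusting if host reads are low.

If host persists: Obtain your plant's small-subunit rRNA sequences for the offending organelles. Design oligos that match them exactly and bacteria poorly, with 3′ C3 spacers and melting temperatures above the primers'. Add them to the first PCR, starting at five- to tenfold excess over primer, and tune concentration together with annealing temperature. Retain size selection. One blocker may suffice if only mitochondria remain.

Verification: Sequence about three extracts with and without blockers, plus a blank. Check for a higher bacterial share and for lost taxa, then divide the bacterial depth you need by your lowest share to set total depth.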